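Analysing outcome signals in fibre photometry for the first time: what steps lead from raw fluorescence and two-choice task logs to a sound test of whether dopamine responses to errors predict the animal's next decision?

I would extract one dopamine response per error trial, then test whether it improves prediction of the next choice beyond what behaviour already predicts.

- Align the photometry and task clocks using shared TTL pulses, checking trial counts and drift.
- Inspect raw traces and remove dropouts. Low-pass filter at about 10 Hz, correct bleaching in each channel, and fit the 405 or 415 nm control to the signal by robust regression. Subtract it, divide by baseline fluorescence for dF/F, and z-score per session. This control is imperfect for some dopamine sensors, so check that subtraction doesn't create transients.
- Align to the moment the animal learns the outcome. Choose a window before looking at next choices, say 0.2 to 1 s for a fast sensor, and subtract a pretrial baseline. Rewards should clearly differ from errors, which often give a dip.
- If cue, movement and outcome responses overlap, separate them by regression with event kernels.
- Code the next choice as stay or switch, excluding omissions, forced or correction trials, and session boundaries.
- Check for disengaged, one-sided stretches, which can supply many of a trained animal's errors and make switching after errors look like staying. Warning signs are repetition that grows over consecutive errors, and positive error weights that barely decay with lag when you regress choice on trial history. If either appears, label trials with a latent-state model (GLM-HMM) and make engaged errors your primary analysis, reporting disengaged and pooled results alongside. Splitting can itself create apparent switching, so check it on simulated state-switching animals without history effects.
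- Fit a mixed logistic regression on error trials. Include dopamine centred within session, current difficulty, side, reaction time, recent choices and rewards, trial number, and how strongly the next stimulus favours staying. Give animals random intercepts and dopamine slopes. With only a few animals, fit each separately and show every coefficient.
- Compare models with and without dopamine on held-out sessions, and report the change in switching probability per standard deviation, with its confidence interval.

The main trap is that changes in engagement, whether slow or abrupt, can move both dopamine and choice. Compare your effect with a null made by circularly shifting responses within sessions, and check whether neighbouring trials' dopamine predicts the same choice equally well, which would suggest a shared state. Also repeat the analysis on the control channel and without baseline subtraction, since the previous reward can contaminate the baseline. An effect that survives supports prediction, while showing causation requires manipulating dopamine at outcome.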